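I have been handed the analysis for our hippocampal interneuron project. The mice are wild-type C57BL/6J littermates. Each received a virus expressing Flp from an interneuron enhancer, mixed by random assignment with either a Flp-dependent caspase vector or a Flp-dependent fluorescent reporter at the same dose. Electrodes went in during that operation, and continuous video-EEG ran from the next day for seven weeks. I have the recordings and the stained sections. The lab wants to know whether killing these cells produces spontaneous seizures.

My first question is whether anything besides the caspase separates the groups. That would be a real worry if we had compared Vgat-FlpO knock-in carriers with noncarriers. Such carriers can seize after injection and implantation with no ablation, so I would need unablated carriers and a pre-ablation baseline to interpret their seizures.

Our mice are all wild type, however, and both groups got Flp from the same virus. There is no driver allele to travel with the treatment. Surgery was shared and assignment was random, so the ordinary comparison of the two groups answers the question. I will proceed as follows.

1. I will check injection placement and count interneurons in coded sections, setting any exclusion rules before I open the EEG.

2. I will fix a seizure definition and score the recordings blind to vector, using the video to reject grooming and movement artifacts.

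3. For every mouse and week, I will divide the seizure count by the days of usable recording. I will keep the early weeks, because seizures may cluster as the cells die and then subside.

4. I will estimate the effect as the mean rate in caspase mice minus the mean rate in reporter mice. For the confidence interval I will resample whole mice, since seizures within an animal are not independent.

5. I will plot each animal's time course and report the proportion that seized, along with any deaths or lost implants.

The reporter group already accounts for seizures due to the operation or the Flp virus. If the caspase group shows a clear excess and the sections confirm cell loss, I will attribute that excess to the ablation. I will describe early and persistent seizures separately, since prolonged early events may contribute to later ones. No additional cohort is needed, and I can begin coding the slides today.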